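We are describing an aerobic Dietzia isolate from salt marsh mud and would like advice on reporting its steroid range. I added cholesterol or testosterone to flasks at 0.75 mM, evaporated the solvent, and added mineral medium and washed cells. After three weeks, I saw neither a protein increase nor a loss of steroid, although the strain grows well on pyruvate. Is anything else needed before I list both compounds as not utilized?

Protein gain and steroid loss arise only when a cell has the necessary enzymes and receives the compound in a way that suits it. Your dried films tested just one way, so they leave the strain's ability open.

Set up each steroid without a carrier, with methyl-β-cyclodextrin at 0.5–1.5%, and with tyloxapol at 0.05–0.5%. Use pyruvate cultures to choose harmless levels. Keep all six combinations, since the carriers are not interchangeable and whatever works for cholesterol may fail for testosterone, despite its greater solubility.

Alongside each, incubate matching medium with cells but no steroid, and with steroid but no cells. The first gives the background protein to subtract. The second gives the amount of steroid expected without metabolism. Extract entire cultures and inspect the chromatograms for products. Claim sole-carbon use wherever extra protein and steroid loss repeatedly coincide, even if only one delivery works.

If a steroid stays negative, repeat its three treatments with pyruvate added, reporting any removal or transformation separately from growth. Should that also fail, write "not detected under the conditions tried" and specify them.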